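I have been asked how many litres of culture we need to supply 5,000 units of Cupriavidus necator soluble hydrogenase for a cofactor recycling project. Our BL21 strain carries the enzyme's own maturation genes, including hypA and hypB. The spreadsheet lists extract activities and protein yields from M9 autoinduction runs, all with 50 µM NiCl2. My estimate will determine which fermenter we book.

These yields may inflate my estimate. In this system 1 µM nickel suffices even without a permease, while 25–100 µM brings no benefit or costs activity. I cannot simply assume that optimum, though, because labs report conflicting results, and the IPTG-induced regulatory enzyme can improve up to 100 µM for unexplained reasons. Before booking, I will measure growth and specific activity in triplicate at 0, 0.3, 1, 5, 25, 100 and 500 µM. I will take the lowest dose with peak activity, then divide 5,000 by the units recovered per litre there.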